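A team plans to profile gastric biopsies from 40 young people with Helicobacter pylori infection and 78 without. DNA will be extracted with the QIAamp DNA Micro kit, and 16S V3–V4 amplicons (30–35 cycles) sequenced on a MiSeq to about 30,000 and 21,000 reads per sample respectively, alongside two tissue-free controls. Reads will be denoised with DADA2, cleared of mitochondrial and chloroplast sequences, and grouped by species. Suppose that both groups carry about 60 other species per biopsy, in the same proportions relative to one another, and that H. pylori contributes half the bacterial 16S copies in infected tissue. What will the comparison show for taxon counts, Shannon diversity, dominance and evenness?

Let's draw the same 60 species twice, then give half of one community to H. pylori. The others share about 15,000 reads in infected tissue and 21,000 in uninfected tissue. A species making up 0.1% of that background gets roughly 15 or 21 reads, so dilution should hide very few.

Now suppose we got the wrong answer despite clean blanks. What couldn't they see? They contain no human DNA, which these primers can amplify from biopsies, consuming reads that are later discarded. Substantial loss is plausible. But even a 90% loss in both groups leaves about 1,500 and 2,100 background reads, enough to detect a species at 0.5%. We would trim both rare tails, and a large richness gap would need severe, unequal losses or mostly very rare species. Retained bacterial depth will show whether we are near that point.

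For Shannon diversity, using natural logarithms, the infected value is 0.69 plus half the uninfected value. It falls whenever the background exceeds 1.39, equivalent to just four equally common species, which 60 species will ordinarily surpass.

So we expect similar taxon counts, about 61 versus 60 or slightly fewer detected, with lower Shannon diversity, lower evenness and higher dominance in infected biopsies. As an illustration, Shannon diversity of 3.0 would fall to 2.2, Pielou evenness from 0.73 to 0.53, and Simpson dominance of 0.08 would rise to 0.27. These shifts follow from H. pylori taking half the reads. If we remove its reads and compare at equal depth, the groups should look alike.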